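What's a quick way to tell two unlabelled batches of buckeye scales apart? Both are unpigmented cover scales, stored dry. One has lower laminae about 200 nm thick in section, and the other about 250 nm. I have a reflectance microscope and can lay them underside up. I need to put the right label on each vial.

Pigment might be the first worry, but your scales have none. Reading thickness through an ideal model does invite systematic error: lamina peaks can lie 40–80 nm redward of calculation, inflating estimates by 20–25 nm. The cause is unknown and labs' results are mixed, so anyone reporting absolute thickness should check against sections.

To mislead you, though, that shift would have to reverse the order. At index 1.56, your ideal peaks are near 415 and 520 nm, further apart than even the largest expected shift.

So use the ordinary comparison. Record underside spectra from several scales per vial with the same objective, find the main visible peak, and label the batch peaking at the longer wavelength as 250 nm.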